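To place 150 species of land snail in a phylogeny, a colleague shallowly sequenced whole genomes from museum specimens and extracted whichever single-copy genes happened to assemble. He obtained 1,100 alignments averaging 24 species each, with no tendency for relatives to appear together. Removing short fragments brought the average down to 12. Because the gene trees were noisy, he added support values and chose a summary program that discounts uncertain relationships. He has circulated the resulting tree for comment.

Rebuild the tree with Asteroid, and run unweighted ASTER and ASTRAL-III beside it. These skims lack 1 − 12/150, or 92%, of species per gene. Hybrid weighted ASTRAL pays off with random losses of 20–60%, but by 80% it can trail unweighted analysis, even with noisy gene trees. Support-weighted ASTRID would be preferred for clade-restricted genes, which these are not.

Feed all three programs the trees as estimated before supports were added, since that step can arbitrarily resolve polytomies among identical sequences. Asteroid is usually the most accurate of the three. Watch ASTRAL-III closely, because the fragment filter pushed absences from 84% to beyond 90%, where it too can become unreliable. Adding Asteroid's splits to its search largely repairs this. Mark every clade on which the programs disagree.

Evidence for the reversal is narrow, and Asteroid's standing against weighted methods is untested. To check, he can simulate genes on a plausible snail tree, impose his own gaps, re-estimate trees and supports, and compare Robinson–Foulds errors on the same replicates.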